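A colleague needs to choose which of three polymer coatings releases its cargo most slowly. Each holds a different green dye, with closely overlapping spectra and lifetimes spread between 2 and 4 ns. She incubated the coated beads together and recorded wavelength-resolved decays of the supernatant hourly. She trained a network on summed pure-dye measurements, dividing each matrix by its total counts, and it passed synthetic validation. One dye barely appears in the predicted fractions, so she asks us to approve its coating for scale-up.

Approval should wait, because the analysis could have hidden that dye. Dividing by total counts preserves slight spectral differences, so the network can mistake real samples' spectral deviations for composition. Synthetic validation cannot expose this.

She should retrain after summing the references, removing a fixed set of dim channels, and dividing each remaining decay by its own peak height. The supernatants need the same mask and scaling. Because evidence for this remedy is limited, she should test both versions on known mixtures containing a little of the missing dye, then recalculate the release ranking.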